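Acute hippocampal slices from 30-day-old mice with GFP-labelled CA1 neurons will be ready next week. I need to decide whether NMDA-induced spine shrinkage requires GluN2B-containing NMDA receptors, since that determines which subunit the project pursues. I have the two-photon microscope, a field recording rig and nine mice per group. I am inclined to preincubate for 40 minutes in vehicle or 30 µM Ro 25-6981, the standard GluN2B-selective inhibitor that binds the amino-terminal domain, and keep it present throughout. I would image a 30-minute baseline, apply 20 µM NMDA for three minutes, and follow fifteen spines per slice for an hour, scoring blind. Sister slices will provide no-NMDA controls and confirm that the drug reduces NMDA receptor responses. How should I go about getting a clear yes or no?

A spine that still shrinks in Ro 25-6981 would count against GluN2B only if the drug had stopped whatever GluN2B contributes to shrinkage. Your field recordings will confirm reduced current, so the decision depends on current being the relevant signal.

It may well not be. NMDA receptors can drive spine shrinkage through agonist binding and conformational signalling, even with ion flow blocked. Ro 25-6981 reduces channel opening from the amino-terminal domain, leaving NMDA free to bind and the cytoplasmic tail in place. You could therefore see smaller responses and normal shrinkage even if GluN2B were essential. In addition, many CA1 receptors at this age contain both GluN2A and GluN2B, and the drug inhibits these only partly.

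Blocked shrinkage would be ambiguous too. Half-maximal inhibition of GluN2A receptors occurs at around 50 µM, so simple occupancy predicts that 30 µM could remove roughly a third of their current. Dropping to 1 µM would restore selectivity, but would not make a negative result decisive. Imaging drift and bleaching worry me much less, because your baseline, blind scoring and no-NMDA slices cover them. Nine mice per group is reasonable for a large effect, with the mouse as the unit.

Removing the subunit tests its contribution whether that involves current or conformation. Doing so postnatally in scattered neurons also limits developmental and network effects, although it will take longer than a week.

I would base the decision on sparse GluN2B deletion in CA1, using Cre in floxed mice or viral CRISPR, with your imaging protocol unchanged. Verify the loss, and check that starting spine sizes are comparable with controls. Abolished shrinkage would then support a requirement, while preserved shrinkage would argue strongly against one. Spend next week's slices establishing the size of the NMDA effect for that comparison. I cannot be sure the drug would miss the signal, but the risk is substantial enough that you should not choose your subunit on it.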